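Dear Tomas,

It is easy to declare a metal harmless because bacteria initially grow at their usual rate. That rate combines top speed with appetite for scarce nutrients, and changes in the two can offset each other. Later growth phases may suffer too.

Vision researchers face something related. Flickering bars activate many of a neuron's inputs together, blurring differences in shape that, in models, can make it favour one direction of movement. Both measurements combine unlike contributions and lose them.

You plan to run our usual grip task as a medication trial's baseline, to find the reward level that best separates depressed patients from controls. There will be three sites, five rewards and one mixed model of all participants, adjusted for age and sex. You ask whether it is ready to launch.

Your curves combine contributions as well, with people in place of inputs. Patients who always choose hard push the mean up while reluctant patients push it down, like those offsetting growth parameters. You could select the lowest reward, where patients seem keener, and discard the highest, where a deficit is concealed.

Amend the analysis first. Always-hard responders can be about three times as frequent among patients, though not every lab sees this. Check individual plots, and compare their counts between groups with Fisher's exact test. Random effects may describe them poorly, so report each reward's contrast with and without them. Declare the primary fit now, and allow for losing a quarter of your patients.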